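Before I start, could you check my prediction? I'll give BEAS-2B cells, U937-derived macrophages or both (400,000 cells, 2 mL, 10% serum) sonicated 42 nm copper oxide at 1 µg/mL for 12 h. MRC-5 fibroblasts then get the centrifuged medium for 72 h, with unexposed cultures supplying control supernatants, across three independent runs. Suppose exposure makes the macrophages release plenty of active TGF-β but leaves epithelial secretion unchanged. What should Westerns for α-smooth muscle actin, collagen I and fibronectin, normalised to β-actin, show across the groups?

The transferred medium carries more than secreted factors. Centrifugation removes cells and agglomerates, but leaves dissolved copper and some fine particles. Complete dissolution of 1 µg/mL copper oxide would give about 13 µM copper, much of it bound by albumin and amino acids in 10% serum. To mimic the result, this would have to rival plentiful active TGF-β, which is unlikely. Similar carryover should also reach the epithelial group, and copper oxide incubated in cell-free medium would check it directly.

Serum also supplies TGF-β, mostly latent, and stiff plastic partly activates MRC-5 cells. Any residual phorbol ester from U937 differentiation could shift the baseline too. These influences are shared with the matched controls and would hide the effect only if the fibroblasts were already near maximal activation. Washed macrophages and ordinary MRC-5 cultures should leave ample room for a response.

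Finally, TGF-β can alter β-actin somewhat, but usually much less than it induces these markers, so normalisation might trim the increase without erasing it.

The Westerns should therefore show more α-smooth muscle actin, collagen I and fibronectin with medium from exposed macrophages than with medium from unexposed macrophages, and 72 hours is long enough to see it. Exposed BEAS-2B medium should leave all three near their control levels. Exposed co-culture medium should also raise them, possibly less if the 400,000 cells include only half as many macrophages, although saturation or crosstalk could narrow that gap. TGF-β neutralisation would be expected to remove much of the increase.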